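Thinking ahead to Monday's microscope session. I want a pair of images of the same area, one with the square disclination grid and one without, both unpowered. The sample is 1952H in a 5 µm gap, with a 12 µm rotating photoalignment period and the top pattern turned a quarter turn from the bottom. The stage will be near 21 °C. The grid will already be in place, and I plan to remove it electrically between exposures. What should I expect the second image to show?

Most people would apply a fixed frequency below the crossover, watch the director stand up and switch off. If I do that, my second image may show a partly restored grid. An energy barrier probably protects it, with some structure surviving the bulk reorientation. Amplitude affects the outcome, but I can't assume that turning it up will make the reset dependable.

Sweeping down through the crossover leaves fewer defects. The strong fluctuations near crossover probably help break the lines, though the sweep also brings high-frequency drive, a gradual change and possibly extra time under field. I'll keep all of it. My gap and period are both within the range where it works.

First I'll check the stage temperature. The crossover is 1.74 kHz at 20 °C, and my range has to enclose it even with a slightly warmer stage, drift and heating from the drive.

After taking the grid image, I'll set 8 Vrms at 5 kHz and bring the frequency down to 1 kHz without changing amplitude. I'll hold there and then switch off, budgeting tens of seconds for switching.

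Next I'll wait for relaxation at zero field and look both between crossed polarizers and without them, since faint disclinations are easy to miss in the crossed view. I expect a stable, largely disclination-free texture, perhaps with some defects left. It will have dark, winding bands between crossed polarizers, which I mustn't count as disclinations.

If I find islands of grid, I'll make sure I really passed through the crossover, then try a slower sweep or a higher voltage. Should I want to know whether this cell needs the sweep, I can rewrite the grid and repeat both resets at matched voltage and total time.

For Monday, I'll use the full sweep and take the second image once the unpowered cell has settled.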